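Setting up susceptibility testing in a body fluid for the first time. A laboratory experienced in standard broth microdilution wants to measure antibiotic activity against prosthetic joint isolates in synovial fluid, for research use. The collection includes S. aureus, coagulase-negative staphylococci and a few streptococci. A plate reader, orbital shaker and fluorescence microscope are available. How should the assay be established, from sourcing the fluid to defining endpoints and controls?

Build the assay around viable counts, with standard broth MICs alongside. Staphylococci clump in synovial fluid, which makes turbidity unreliable and can greatly reduce killing.

1. Source the fluid through orthopaedic colleagues, with consent and ethical approval, excluding infected joints and recent antibiotic use. Commercial bovine fluid is useful for development, but confirm findings in human fluid.

2. Centrifuge at about 3,000 g for 15 minutes, pool several donors and freeze single-use aliquots at −80 °C. Check sterility and spot some on a susceptible lawn to detect residual antibiotics. Avoid filtering, which clogs membranes and can remove relevant components.

3. Pilot two isolates per group without drug, counting at 0, 6 and 24 hours. Some may decline in neat fluid. If so, try 50 to 80% fluid in Mueller-Hinton broth, with lysed horse blood for streptococci.

4. Inoculate 150 to 200 µl at 5 × 10⁵ CFU/ml and shake, humidified, at 37 °C and about 200 rpm. Dose immediately for comparison with broth. For established aggregates, start at 10⁵ CFU/ml and time dosing by size: for S. aureus, about 6 hours for 5 to 30 µm aggregates, or a fixed 18 hours for visible clumps. Both occur in infected joints and may respond differently, so test both before generalising about a drug. Timing varies between labs and species, so check each isolate and fluid lot by eye and microscope.

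5. After 24 hours, harvest whole wells, wash out the drug, disperse and plate. Try proteinase K at 100 µg/ml for 30 minutes, then five minutes of bath sonication. Check viability by counts and dispersal with a fluorescent DNA stain for each group, since aggregation varies. Incubate plates for 48 hours to catch small colonies, using CO₂ for streptococci.

6. Report log change from the count at dosing, with the detection limit. A three-log fall is conventionally bactericidal, but clinical breakpoints don't apply.

7. Include uninoculated fluid, untreated cultures, matched broth cultures and S. aureus ATCC 29213, and repeat on three days.

If you later need throughput, resazurin on the plate reader makes a useful screen once validated against counts.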